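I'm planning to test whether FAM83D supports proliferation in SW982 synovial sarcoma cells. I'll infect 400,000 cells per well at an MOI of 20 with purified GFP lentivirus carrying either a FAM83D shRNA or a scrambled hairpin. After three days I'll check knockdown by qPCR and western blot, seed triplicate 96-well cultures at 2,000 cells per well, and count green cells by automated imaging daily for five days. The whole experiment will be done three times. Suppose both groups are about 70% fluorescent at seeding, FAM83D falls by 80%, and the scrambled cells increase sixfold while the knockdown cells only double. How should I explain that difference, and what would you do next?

A sixfold increase is about 2.6 population doublings, against one for the knockdown. Over five days, that gives net doubling times of roughly 46 and 120 hours.

Infection at an MOI of 20 could itself slow growth. However, both groups receive purified virus at the same dose, reach the same fluorescent fraction and have three days to recover. Infection stress would have to differ greatly between the preparations to explain the gap, and the matched transduction and healthy control growth make that unlikely.

An 80% bulk knockdown slightly exceeds what 70% transduction should allow, but dim transduced cells and ordinary measurement error can readily cover that difference. Counting only green cells also keeps uninfected cells from diluting the growth effect.

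The remaining uncertainty is sequence specificity. A scrambled hairpin does not control for unintended targets of the FAM83D hairpin, and repeating the experiment does not remove them. Nothing here points to such an effect, but it limits how firmly a single hairpin can assign the cause.

The likeliest explanation is that FAM83D supports the expansion of SW982 cells, and that depleting it substantially reduces net growth. The next step is to confirm this with a second, non-overlapping hairpin and ideally rescue it with shRNA-resistant FAM83D. Because counts combine division and death, EdU incorporation with DNA content, alongside annexin V staining in channels compatible with GFP, should then show whether the cells cycle more slowly, die more often, or both.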